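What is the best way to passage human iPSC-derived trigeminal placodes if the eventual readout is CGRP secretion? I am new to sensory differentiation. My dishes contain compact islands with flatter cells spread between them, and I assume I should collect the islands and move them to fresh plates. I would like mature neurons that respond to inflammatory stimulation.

Take the flat cells along too. They probably provide a signal that keeps the neurons peptidergic, and islands grown alone lose their CGRP as they mature.

At about day 15, use Accutase to turn the complete culture into a single-cell suspension. Put 200,000 cells/cm², counting every cell type, onto Matrigel in neuronal medium supplemented with 2 µM forskolin. Avoid sorting or antimitotics unless you have tested their effect. The method has had little validation, so check your own cells from day 55 by comparing CGRP release in inflammatory soup and vehicle.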